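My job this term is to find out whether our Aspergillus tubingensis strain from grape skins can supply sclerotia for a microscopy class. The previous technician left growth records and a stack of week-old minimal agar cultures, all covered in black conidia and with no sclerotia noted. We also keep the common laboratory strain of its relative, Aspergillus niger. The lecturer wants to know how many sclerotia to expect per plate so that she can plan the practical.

Most people would pour more of the same agar and wait longer. That could waste weeks, because bare routine plates can badly understate what a strain can do. Laboratory A. niger hardly ever makes sclerotia unaided, yet produces many on malt extract agar supplemented with Triton X-100. Whether that carries over to our A. tubingensis is something I have to test.

I will leave the minimal agar on the shelf, since even A. niger cannot be induced this way on minimal or complete medium. My reference will be A. niger on malt extract agar with 1% Triton by volume. Beside it, the grape strain goes on 0, 0.05, 0.1, 0.5 and 1%, using both malt extract and potato dextrose agars. Every dish gets 25–100 conidia, spread out, and the same lighting at 30°C.

On day 6 I will search the colony rims under magnification, returning on day 14 for stragglers. Three independent rounds should give the lecturer a rough yield per colony and its variability. If only A. niger responds, the class can use that. I should warn her not to expect ascospores inside.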